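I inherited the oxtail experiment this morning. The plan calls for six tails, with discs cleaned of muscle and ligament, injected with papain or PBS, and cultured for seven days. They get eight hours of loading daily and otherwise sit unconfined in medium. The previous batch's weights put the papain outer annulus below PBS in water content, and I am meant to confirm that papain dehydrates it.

Sixteen hours a day unconfined, with the surrounding tissue stripped away, gives the control annulus plenty of opportunity to swell. Papain discs could look dry beside it while still holding their native water content.

I'll randomize discs from every tail to a day 0 group, weigh their outer annulus at dissection, lyophilize it, and compare both cultured groups with that baseline. I'll write "dehydration" only if papain falls below it. Other labs' experience is mixed, so first I'll check whether our PBS discs really end up wetter than fresh ones.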